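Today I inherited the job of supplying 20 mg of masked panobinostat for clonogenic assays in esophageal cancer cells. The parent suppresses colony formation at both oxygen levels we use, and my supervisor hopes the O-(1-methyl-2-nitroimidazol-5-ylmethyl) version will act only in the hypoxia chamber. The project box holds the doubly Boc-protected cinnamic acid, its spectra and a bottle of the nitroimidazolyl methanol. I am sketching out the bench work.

Making the protected hydroxamic acid before attaching the mask is the decisive step, because it bypasses the unstable nitroimidazolylmethyl hydroxylamine that direct coupling would demand. Carbonyldiimidazole followed by hydroxylamine hydrochloride gets me there. Next I will deprotonate with sodium hydride (dry DMF, −5 °C, 20 minutes) and add the mask as its chloride, a potent alkylator, trying 1.0–1.1 equivalents of both. Eighteen hours at room temperature should deliver 70–85% O-alkyl product. Given the runaway hazard, I will use a small batch and never heat it. Carbon NMR must confirm the linkage before I remove Boc.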